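Can a sample be alive and still too poorly fed to answer your question? Isolated mouse muscle in glucose and amino acid buffer responds to stretch with growth signals, but no detectable rise in protein synthesis. Complete medium permits both, possibly by supplying more nutrients.

Mouse pups separated from their mothers and weaned early are underweight, with raised stress hormone, on recovery gel, but nearly normal on moist chow. The gel may leave them malnourished. Each result seems to describe a treatment, yet depends on the food.

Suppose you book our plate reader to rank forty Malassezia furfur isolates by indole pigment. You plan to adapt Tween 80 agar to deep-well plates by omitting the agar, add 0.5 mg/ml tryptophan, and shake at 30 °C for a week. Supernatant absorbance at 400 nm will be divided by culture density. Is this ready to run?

The broth inherits a minimal recipe whose adequacy nobody has checked. Like the buffer or gel, it could hold performance down, with the isolate taking the blame. Dividing by density corrects for cell number, but cannot restore pigment that was never made.

On solid Tween 80 medium, capable strains can look weak at this dose, possibly because pigmentation varies with strain, carbon and inorganic sulfur as well as nitrogen. We suspect the broth would do likewise.

Before booking, pilot it beside peptone-free mDixon broth, with tryptophan-free cultures and uninoculated blanks. More pigment per unit of growth in mDixon would confirm the problem. Do not enrich with peptone or ammonium, since this assay works best without competing nitrogen. Use the mDixon base for ranking, and retest pale isolates in glucose, salts and lipid medium containing sulfate.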